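Genome shuffling is supposed to supply yeast researchers with richly rearranged strains, by setting Cas9 loose on repeated DNA. Yet days of cutting give diploid survivors scarcely more changes than hours do. Most have lost the Cas9 gene, and cells that kept cutting probably died. Given time, a population comes to be dominated by those that got away from a punishing treatment.

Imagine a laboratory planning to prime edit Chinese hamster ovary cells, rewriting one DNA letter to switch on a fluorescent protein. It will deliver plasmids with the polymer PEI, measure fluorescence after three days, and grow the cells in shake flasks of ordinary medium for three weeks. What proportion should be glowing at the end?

Once again, an uneven treatment is followed by a long race, in which the least affected have a head start. The cells that swallow most polymer and DNA resemble the yeast that keep cutting: likeliest to be altered, and plausibly likeliest to suffer. But while escaping yeast carry useful changes, the escapers here would be mostly unedited, so the early figure could promise too much.

In human HEK293 cells, limited evidence shows the edited share shrinking after about 72 hours, even when the edit doesn't slow growth. Toxic delivery is the probable reason. For hamster cells this is a suspicion, which counting every three days would settle. The laboratory should also sort bright and dark cells, let them recuperate, and watch an equal mixture for twelve days. If delivery is responsible, that mixture should stay level. Milder reagents are then worth trying, followed by an editor installed in the genome with a selectable marker. For that, choose the promoter called CAG over the customary CMV, and confirm that the editor is being made before blaming its guide RNA.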